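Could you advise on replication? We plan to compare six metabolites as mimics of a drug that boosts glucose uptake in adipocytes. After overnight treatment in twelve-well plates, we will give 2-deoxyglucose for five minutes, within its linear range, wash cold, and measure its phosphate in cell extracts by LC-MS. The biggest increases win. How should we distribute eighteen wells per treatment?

Replication helps only if that single intracellular reading represents the rate you want. Amounts mislead when removal varies, much as sister astrocytes remain paired in mouse brain after division has nearly ceased, probably because they stop moving apart. In metabolite searches, a true mimic can even fall inside cells, possibly through export, which is why one checks the raw medium data and ranks by specificity to the active drug.

That requires an appreciable way out. Your analyte is a charged phosphate that stays in adipocytes and is barely metabolised over five minutes, so its accumulation does report uptake.

Rank by the increases as planned. Use three wells per treatment in each of six independent differentiations, with vehicle and drug on every plate. Normalise to protein, and treat each differentiation as one replicate.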